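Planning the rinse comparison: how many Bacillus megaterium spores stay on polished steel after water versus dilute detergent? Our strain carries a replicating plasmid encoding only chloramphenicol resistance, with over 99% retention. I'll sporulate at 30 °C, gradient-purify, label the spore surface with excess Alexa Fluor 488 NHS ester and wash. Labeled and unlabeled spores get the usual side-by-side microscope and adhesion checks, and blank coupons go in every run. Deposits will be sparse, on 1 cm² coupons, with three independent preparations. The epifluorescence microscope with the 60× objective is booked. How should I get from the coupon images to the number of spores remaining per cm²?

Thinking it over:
What I need is a count over a known area, provided one fluorescent object reliably means one spore. B. megaterium spores are comfortably over a micrometre long, so at 60× they should appear as distinct ovals or rings. With sparse deposits, overlap will be uncommon, and I can usually resolve touching pairs by eye. Converting total fluorescence to numbers would only introduce variation in labeling and illumination.

Could some spores be invisible? The plasmid carries only chloramphenicol resistance and has no part in the signal, so its retention needs no correction. The NHS ester attaches covalently to surface amines, and excess dye should mark essentially the whole purified population. Dilute detergent shouldn't break those bonds, and Alexa Fluor 488 is fairly insensitive to modest pH changes. Even some dimming would leave a bright spore countable. The dye could alter stickiness, but my labeled and unlabeled comparison already covers that.

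The steel is opaque, which is fine with illumination through the objective. Polishing marks or detergent residue might give occasional specks, but the blank coupons will reveal those, and size and shape should separate most of them from spores.

Sampling needs a little more thought because each field covers so little. If mine measures 200 by 200 micrometres, that is 0.0004 cm², and a hundred fields cover 4% of the coupon. I'll use a preset grid across the surface, including empty fields, with enough positions to collect a few hundred spores per coupon where density allows. That keeps counting error well below a difference worth acting on.

So I'll count individual spores with the same size and intensity criteria for both rinses, divide the total by the calibrated area imaged, and subtract the blank density. For example, 300 spores in 0.04 cm² gives 7,500 per cm² before subtraction. I'll compare rinses within each preparation, treating the three preparations as my replicates. I'm confident direct counting will do the job, and the booking stands.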